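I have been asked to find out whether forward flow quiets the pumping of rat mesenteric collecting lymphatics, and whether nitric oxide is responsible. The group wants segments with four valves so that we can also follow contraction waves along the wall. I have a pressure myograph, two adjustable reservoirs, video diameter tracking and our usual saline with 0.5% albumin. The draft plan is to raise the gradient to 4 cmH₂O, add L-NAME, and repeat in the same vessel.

The length worries me. Healthy segments with three or four valves rarely slow at these gradients in ordinary albumin saline, so I would probably have nothing to block. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), with viscosity μ and internal diameter D. A longer vessel gets less shear, probably too little to release much nitric oxide (NO).

For the wave recordings, I will add 1 mM L-arginine, the NO precursor, to the albumin saline filling the tubing, pipettes and lumen. Most long segments then lose both frequency and amplitude during flow. I must report that as an enhanced response.

I will mount each vessel on resistance-matched pipettes with tips near 100 µm outer diameter, equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, and superfuse with albumin-free saline while recording. Inlet/outlet pressures will be 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Back at 3/3, I will allow up to ten minutes for recovery and require at least 75% of baseline amplitude.

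Blockade needs separate, unsupplemented vessels. Arginine competes with L-NAME, so inhibition surviving the drug would not establish NO independence. Going up to 1 mM L-NAME is no remedy, because it progressively weakens contractions even without flow. I will cut two-valve segments, which usually respond unaided with frequency roughly halving, and run the steps before and after 20–30 minutes of 100 µM L-NAME in the bath.

If a vessel ignores flow, I will apply 1–10 µM acetylcholine, expecting frequency to drop by about a third provided L-NAME is absent, and then try flow in a short segment. If both work, I should suspect low shear rather than damage.

The evidence is limited and the shear explanation is inferred, so I will pilot this first. Wider pipettes or larger gradients might make arginine unnecessary on our rig.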